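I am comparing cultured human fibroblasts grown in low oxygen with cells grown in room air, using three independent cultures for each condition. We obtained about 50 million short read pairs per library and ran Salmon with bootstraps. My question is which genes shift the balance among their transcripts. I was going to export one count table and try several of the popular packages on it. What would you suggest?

Sharing one table across packages is customary, but their models need different inputs. Reads matching multiple isoforms add variance, so after catchSalmon, compute `catch$counts / catch$annotation$Overdispersion` for edgeR, limma and gene-level DEXSeq. Leave satuRn's estimates raw, because dividing worsens its rankings. DRIMSeq stays too liberal either way. For triplicates, make glmQLFit followed by diffSplice (edgeR 4.6 onward) your main analysis. It controls false discoveries and finds much more than satuRn, which may return nothing. Experience elsewhere is mixed, so verify that edgeR's prior degrees of freedom rise after division.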